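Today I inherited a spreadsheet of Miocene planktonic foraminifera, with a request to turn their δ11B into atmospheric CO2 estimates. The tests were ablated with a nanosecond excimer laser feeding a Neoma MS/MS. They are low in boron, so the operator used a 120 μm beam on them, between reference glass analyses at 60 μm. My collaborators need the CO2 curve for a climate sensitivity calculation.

Those two diameters worry me. On this system, a wider beam on carbonate than on glass raises δ11B, the reverse of what plasma loading predicts. That would make my pH too high and my CO2 too low. I will request a rerun with both beams equal, within 10 μm, and all other laser settings shared, however quickly the tests ablate. Matching removed mass is the wrong target. The rise is too sparsely characterised for a borrowed correction, so I will gauge it on a homogeneous carbonate at both sizes and verify the rerun with secondary standards.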